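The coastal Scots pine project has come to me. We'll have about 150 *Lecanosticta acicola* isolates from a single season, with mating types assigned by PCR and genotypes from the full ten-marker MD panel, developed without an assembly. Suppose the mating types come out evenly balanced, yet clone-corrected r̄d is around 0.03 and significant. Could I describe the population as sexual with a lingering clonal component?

That story would hang on a faint correlation among measurements whose separateness I have merely assumed. An index pooled over many pairs can be lifted by just one or two that are bound together, and the total then looks like a weak tendency throughout.

For me, a weak tendency throughout the genome would suggest some clonality. But a couple of markers occupying the same site would give a similar total under wholly random mating, because only the computer ever reshuffles them. I could be inventing the clonal component.

Ten markers make 45 pairs. If they are equally variable and two pairs are perfectly redundant, the formula gives about 0.04, or less with incomplete association. My supposed 0.03 fits comfortably within that.

Two is also the number of overlaps in the reference assembly, where MD11 is internal to MD1 and MD6 shares 66 nucleotides with MD10. I have no more than eight independent loci, and must analyse accordingly. I'll pick one from each pair on scoring quality, add the other six, and call genotypes anew. Provided the accumulation curve levels off, I'll clone-correct and run `ia` with 999 permutations, then try the opposite picks. Significance that needs both partners present would point to redundancy. If it survives in both reduced sets, I'll test within lineages, where numbers allow, before attributing it to clonality.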